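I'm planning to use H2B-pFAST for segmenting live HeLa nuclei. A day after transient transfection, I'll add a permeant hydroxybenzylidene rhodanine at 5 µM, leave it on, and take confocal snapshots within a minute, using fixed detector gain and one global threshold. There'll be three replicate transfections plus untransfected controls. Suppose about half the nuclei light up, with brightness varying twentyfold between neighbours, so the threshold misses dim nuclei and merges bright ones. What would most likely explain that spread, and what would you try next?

The brightness of each nucleus depends on how much H2B-pFAST it contains and what fraction of that tag has bound fluorogen. Transient transfection delivers very different amounts of plasmid to neighbouring cells, and none to some, so half the cells lighting up over a twentyfold range is ordinary.

Incomplete labelling could add variation, since imaging starts within a minute. However, permeant rhodanine fluorogens enter cells within seconds to tens of seconds, and 5 µM is far above their dissociation constants for pFAST. Neighbours in the same well-mixed medium would need enormously different uptake rates to produce this spread. A second image at five minutes should show much the same ratios.

Dye toxicity is also conceivable, because dying cells have condensed, bright chromatin. It would have to develop within sixty seconds at a normally well-tolerated concentration, which is implausible. Any shrunken or fragmented nuclei would more likely date from the transfection.

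The likeliest explanation is therefore variable expression from unequal plasmid uptake, which a single threshold handles badly. The next step is to set the gain so that bright nuclei do not saturate, then use local thresholding with watershed splitting, or a nuclear segmenter such as StarDist, with the dye-treated untransfected cells defining background. A far-red DNA stain would show how many nuclei are still being missed. If every nucleus must be segmented through pFAST, the lasting solution is a stable line sorted for a narrow, moderate expression range, labelled exactly as planned.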